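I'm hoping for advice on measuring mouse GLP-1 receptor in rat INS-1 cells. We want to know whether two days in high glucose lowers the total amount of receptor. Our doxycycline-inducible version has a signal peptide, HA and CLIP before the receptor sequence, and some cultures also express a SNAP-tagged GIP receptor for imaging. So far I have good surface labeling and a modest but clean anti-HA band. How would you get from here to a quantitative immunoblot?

The choice that matters most is the primary antibody. With your tag layout, anti-HA can miss mature, N-glycosylated receptor even on a denaturing gel. Your clean band might be a small immature pool, and an effect of glucose on processing could pass for a change in total amount.

1. Grow parental, uninduced and induced cells at each glucose level. Give an additional culture about 6 µM tunicamycin throughout induction, checking that your cells tolerate it.
2. Extract with 1% Triton X-100, 0.5% deoxycholate and protease inhibitors. Clear the lysates, warm them to 60–65 °C in reducing sample buffer, and separate them on a 4–12% Bis-Tris gel. Do not boil them.
3. Probe with an anti-SNAP antiserum that detects CLIP. Probe identical samples with anti-HA, and drop it for quantification unless it shows the same bands.
4. Identify the forms on the anti-SNAP/CLIP blot. Both should be missing from parental cells, and tunicamycin should remove the slower, mature form while leaving a faster, immature one.
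5. Run cells expressing each receptor alone. The antiserum will also see your SNAP-tagged GIP receptor, so if the bands overlap, quantify in cultures without it.
6. Subtract background and compute total receptor as (mature + immature) / loading signal. Compare this between glucose levels, and track processing as mature / (mature + immature).
7. Check the trend by near-saturating radioligand binding to membranes, which counts binding-competent receptor, allowing for endogenous sites in parental cells. A cell-impermeant CLIP substrate reports the surface pool. Bright surface labeling with only an immature band suggests that the antibody is missing mature receptor.

The evidence behind this precaution is slim and comes from a different receptor, so step 3 decides whether yours is affected. There is no correction factor for old HA blots. Don't count on enzymatic deglycosylation to rescue them either, because direct masking by glycans has not been demonstrated.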